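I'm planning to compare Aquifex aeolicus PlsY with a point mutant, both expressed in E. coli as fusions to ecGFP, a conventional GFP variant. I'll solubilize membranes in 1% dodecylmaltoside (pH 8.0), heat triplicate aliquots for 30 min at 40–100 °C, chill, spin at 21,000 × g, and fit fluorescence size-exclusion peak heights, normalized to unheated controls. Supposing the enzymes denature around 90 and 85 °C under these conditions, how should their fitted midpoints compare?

In this assay, a fusion contributes to the peak only if it stays soluble, elutes in the right place and still fluoresces. Normally the membrane protein unfolds first, aggregates and is spun out, while GFP stays intact and simply reports how much is left. But GFP needs its own folded barrel to fluoresce, so the curve follows whichever partner fails first.

That makes me wonder whether the tag can outlast enzymes this stable. Conventional GFPs lose fluorescence at roughly 75–80 °C in incubations like yours, depending on the variant and buffer. That leaves plenty of room for a target melting at 50 °C, but yours denature at 85 and 90 °C. After 30 min at 80–85 °C, most of the tag will already be dark, just as the mutant starts to go. Could chilling bring it back? I wouldn't expect much recovery, because GFP held unfolded at those temperatures tends to aggregate, and it may drag the attached enzyme into the pellet too. Normalizing to unheated controls won't help, since they haven't suffered that loss.

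So I'd expect two nearly overlapping curves, both with midpoints somewhere around 75–80 °C, and the real 5 °C difference would be largely or entirely hidden. The fits could look excellent and the triplicates agree closely, which would make it easy to conclude wrongly that the mutation has no effect on stability.

I'd switch to a much more heat-resistant tag, such as the thermostable green protein TGP, and heat the free tag in the same detergent buffer to confirm that it survives far enough past 90 °C to resolve the wild type. Alternatively, purify both enzymes without GFP and follow the surviving peak by absorbance at 280 nm, or measure residual activity after heating. With a readout that follows PlsY itself, the mutant's midpoint should come out about 5 °C lower.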